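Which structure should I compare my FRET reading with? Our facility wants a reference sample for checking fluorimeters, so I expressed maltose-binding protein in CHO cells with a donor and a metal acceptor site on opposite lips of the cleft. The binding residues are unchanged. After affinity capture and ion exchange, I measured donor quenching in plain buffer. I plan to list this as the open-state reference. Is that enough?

Best answer: Not yet, because your protein may be closed. MBP with an intact pocket can leave mammalian cells holding a host ligand that survives washing and ion exchange. Maltose binds with only micromolar affinity and leaves quickly, but another ligand need not. A cleft distance could then be around 8 Å shorter than the one on your label.

Add maltose to an aliquot. If you get a saturable increase in FRET of about the size the structures predict, keep the preparation. If it already reads closed and stays there, remake it with W340A, which weakens the pocket and restores switching.

Read the mutant without sugar for the open state and in 10 mM maltose for the closed state. Its Kd is about 280 µM, so occupancy, [L]/(Kd + [L]), is then 97%. Titrate your labeled protein to confirm this, and include a pair behind the hinge, whose FRET should fall on closure.

The evidence for carryover is limited and comes from HEK293T cells, with the ligand unidentified, so let the maltose test decide for CHO.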